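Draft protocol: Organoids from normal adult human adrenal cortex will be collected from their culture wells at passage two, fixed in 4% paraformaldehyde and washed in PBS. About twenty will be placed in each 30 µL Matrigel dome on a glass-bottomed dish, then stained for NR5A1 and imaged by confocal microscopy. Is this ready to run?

Comments: Putting cells that build by aggregation into a gel gives a reviewer pause, because confinement probably stops them from finding partners. Live adult adrenocortical cells seeded in Matrigel grow adherently and are mostly lost at passaging, which is why they are expanded in matrix-free suspension, until about passage three.

For that harm to occur, there must be living cells with assembly or growth still ahead of them. Yours will be fully formed and fixed before they touch the gel, which merely holds them for imaging. Proceed as drafted.

1. Collect, fix and wash the organoids at passage two.
2. Mix them with cold Matrigel and set the domes on the glass at 37°C.
3. Permeabilise, block, stain for NR5A1 and image.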